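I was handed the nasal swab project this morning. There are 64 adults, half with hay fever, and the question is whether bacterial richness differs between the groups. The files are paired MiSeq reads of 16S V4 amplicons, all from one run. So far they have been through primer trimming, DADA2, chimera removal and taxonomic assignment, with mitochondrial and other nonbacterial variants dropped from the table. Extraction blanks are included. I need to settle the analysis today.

Nasal swabs and richness make me think about how human reads were removed. With host-rich shotgun data, a very-sensitive-local Bowtie2 pass on unpaired mates can take away something like two-thirds of the species Sylph reports, while overall composition barely changes. If I had that sort of data, I would profile default and sensitive versions and work out the loss for each sample.

These are 16S amplicons, though, and nothing in the pipeline aligns reads to a human genome. Nonbacterial variants were dropped by their taxonomic labels after denoising. There is no host alignment whose stringency could have shaped the counts, so I have no reason to build two filtered versions.

I'll do the ordinary analysis. I'll use the blanks to screen for contaminants, inspect rarefaction curves, and bring the samples to a common depth. Then I'll count variants per person, calculate Shannon diversity, and compare the hay fever group with the others, giving effect sizes and confidence intervals. I'll label the result as variant richness, since V4 often cannot separate species.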